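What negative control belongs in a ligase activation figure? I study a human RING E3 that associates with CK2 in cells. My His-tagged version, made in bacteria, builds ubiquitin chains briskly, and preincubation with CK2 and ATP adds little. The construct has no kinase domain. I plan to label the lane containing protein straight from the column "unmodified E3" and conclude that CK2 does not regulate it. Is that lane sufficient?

It is sufficient as an unmodified control only if you verify that label, for example by intact mass spectrometry. A protein needs no kinase domain to pick up phosphate from its bacterial host, and that phosphate might already have switched your E3 on. Support for this is sparse, but you can settle it for your own batch.

Prepare four samples. The first stays as purified. The second receives a titrated dose of lambda phosphatase for two hours at 30°C in phosphatase buffer with 1 mM MnCl₂. The third undergoes the same handling without phosphatase. The fourth is dephosphorylated and then incubated with CK2, magnesium and ATP, beside a kinase-dead control. Purify the phosphatase away before adding kinase. Do not stop it with heat or EDTA, which can wreck a zinc-binding RING domain.

Compare phospho-signal per unit of His signal, and chain formation per equal amount of E3. Losing both and regaining both with CK2 points to activation that your original comparison concealed. Unchanged activity after confirmed phosphate removal means this reaction does not need the modification.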